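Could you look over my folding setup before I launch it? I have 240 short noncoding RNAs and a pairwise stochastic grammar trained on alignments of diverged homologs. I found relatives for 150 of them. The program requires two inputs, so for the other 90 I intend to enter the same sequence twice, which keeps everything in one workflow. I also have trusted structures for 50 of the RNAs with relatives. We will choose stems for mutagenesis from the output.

Fold those 90 with the parent single-sequence grammar instead. Your pairwise model may have learned that conserved positions tend to pair, and a duplicate makes every loop look perfectly conserved. You would probably recover just as many real pairs, but the share of predictions that are right could drop by up to about ten points, wasting mutants on false stems.

That expectation rests on one model, and its explanation is unproven, so use your trusted structures to check. Train both grammars on the same separate set. Run each trusted RNA alone, duplicated, and with a diverged relative, scoring only the target. Calculate sensitivity (correct/reference pairs) and positive predictive value, or PPV (correct/predicted pairs). If duplication lifts sensitivity/PPV while sensitivity stays level, you are overcalling. If sensitivity plunges, inspect the implementation.

For the other 150, pick relatives at roughly 55–80% identity, and group your benchmark by identity to verify that window. Expect little sensitivity gain above 90%, and move any RNA whose only relative is an exact match into the single-sequence batch.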